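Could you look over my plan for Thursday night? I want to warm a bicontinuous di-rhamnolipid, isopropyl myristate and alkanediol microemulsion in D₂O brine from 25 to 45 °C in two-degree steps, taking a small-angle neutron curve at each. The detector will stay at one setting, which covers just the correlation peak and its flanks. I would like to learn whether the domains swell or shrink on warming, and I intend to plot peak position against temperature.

Your plan is sound. The analysis that causes trouble with di-rhamnolipid is the Porod fit at high q, which returns unusually small roughness and an interfacial area that is high for the domain size, even when it fits well. Your detector setting covers only the peak, so you will be fitting no high-q data and that concern does not touch your result.

Let the sample equilibrate at each step, and confirm that successive short frames agree before you add them. Apply the normal transmission, empty-cell and background corrections, keeping the reduction identical throughout. Check the first and last temperatures early if you can, to make sure that the maximum stays inside your window.

Then locate the peak in each curve over a consistent fitting range. A Teubner–Strey fit does this conveniently and also gives the period d, which is approximately 2π divided by the peak position and is twice the domain size. Movement towards lower q means that the domains are growing, and movement towards higher q means that they are shrinking. Keep the single setting and make the plot you proposed.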